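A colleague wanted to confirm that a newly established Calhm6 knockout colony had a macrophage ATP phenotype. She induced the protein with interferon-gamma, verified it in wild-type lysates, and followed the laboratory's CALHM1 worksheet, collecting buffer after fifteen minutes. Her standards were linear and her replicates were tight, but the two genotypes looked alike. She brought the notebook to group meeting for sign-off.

The pipetting looks sound, but the experiment cannot rule out a phenotype. That worksheet relies on briefly withdrawing calcium, which elicits ATP release from CALHM1 and none detectably from CALHM6. Strong induction does not rescue it, most likely because CALHM6 is held internally until it is recruited to the plasma membrane.

The essential correction is to make stimulation and collection one continuous three-hour incubation. She should plate fresh, resting macrophages at matched density in standard medium with its usual calcium and magnesium. Poly(I:C) at 50 µg/ml and LPS at 100 ng/ml go in alongside 1 mM ARL 67156, which limits destruction of the slowly emerging ATP. That same medium remains on the cells at 37°C until the luciferase assay. Both genotypes also need wells containing inhibitor without stimuli.

The CALHM6-dependent amount is the wild-type increment over those wells minus the knockout increment. It is likely to be modest, calling for nanomolar standards in matching medium, an LDH measurement and a spike-recovery check. Because the conditions are only lightly validated, she should also sample separate wells earlier and later.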